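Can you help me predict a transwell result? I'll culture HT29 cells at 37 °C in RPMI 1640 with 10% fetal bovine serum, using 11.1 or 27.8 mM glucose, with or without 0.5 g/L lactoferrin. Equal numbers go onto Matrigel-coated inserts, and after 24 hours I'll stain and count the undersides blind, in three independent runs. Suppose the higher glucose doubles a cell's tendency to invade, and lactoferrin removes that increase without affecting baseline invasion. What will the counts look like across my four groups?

The number of cells on the underside depends on how many viable cells are on the insert and how likely each is to cross the Matrigel. You are seeding equal numbers, so the counts should follow invasive tendency unless a treatment substantially changes cell number during the assay.

The one thing I would weigh is whether 27.8 mM glucose could kill enough cells to hide the increase. It would have to remove about half of them to cancel a doubling. That concentration is about 5 g/L, only slightly above the 4.5 g/L in ordinary high-glucose DMEM, in which HT29 cells grow readily. The extra 16.7 mM adds roughly 6% to the medium's osmolarity, which these cells should tolerate easily, particularly with 10% serum. Substantial death is therefore not a realistic expectation. Your baseline of 11.1 mM is standard RPMI and already supplies ample glucose, so any difference in proliferation over 24 hours should also be small beside a twofold effect.

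Taking 11.1 mM glucose without lactoferrin as the baseline, expect about the same count at 11.1 mM with lactoferrin, about twice the count at 27.8 mM without lactoferrin, and a return to baseline at 27.8 mM with lactoferrin. If your control gave 100 cells per field, for example, the four groups would give roughly 100, 100, 200 and 100, respectively, with ordinary scatter between runs.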